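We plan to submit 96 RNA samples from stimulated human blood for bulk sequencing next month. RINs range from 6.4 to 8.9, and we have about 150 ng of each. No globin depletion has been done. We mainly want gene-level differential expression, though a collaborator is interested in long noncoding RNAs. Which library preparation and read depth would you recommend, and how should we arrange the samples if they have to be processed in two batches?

I would use a stranded total RNA library with combined ribosomal RNA and globin depletion, sequenced to about 50 million read pairs per sample at 2 × 100 bp. Depletion tolerates your RIN range better than poly(A) selection and retains nonpolyadenylated long noncoding RNAs. Globin removal matters because it can otherwise take half or more of the mRNA reads from whole blood.

Illumina Stranded Total RNA Prep with Ribo-Zero Plus is suitable, as is Watchmaker's RNA kit with Polaris depletion. Use the same input throughout, around 50 to 70 ng measured by fluorometry, which leaves enough for one repeat. Make sure the RNA is DNase-treated, because genomic DNA can masquerade as weak noncoding expression. Ask for unique dual indexes, plus UMIs if available.

There are good alternatives if priorities change:

- If the noncoding work is secondary, stranded poly(A) libraries with globin removal at 25 to 30 million pairs cost less and still capture many long noncoding RNAs, with some 3′ bias in the poorer samples.
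- If you only need gene counts, 3′ sequencing with a globin blocker at 5 to 10 million reads is cheapest.
- If your collaborator wants rare or novel transcripts, take the total RNA libraries to 80 to 100 million pairs. You can add this depth later.

For two batches of 48, I would arrange things as follows:

- Keep all of each donor's samples, including unstimulated controls, in one batch, so that stimulation comparisons are free of batch effects.
- Balance donor groups, sex, RIN and extraction date between batches, and randomize plate positions.
- Use the same reagent lots and PCR cycle number, and include a shared reference RNA in both if there is room.
- Pool all 96 libraries and sequence them together across lanes.

Request a shallow run first to check residual globin, ribosomal RNA and pool balance. In the analysis, model donor and stimulation, since a fixed donor term already absorbs batch in this layout.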